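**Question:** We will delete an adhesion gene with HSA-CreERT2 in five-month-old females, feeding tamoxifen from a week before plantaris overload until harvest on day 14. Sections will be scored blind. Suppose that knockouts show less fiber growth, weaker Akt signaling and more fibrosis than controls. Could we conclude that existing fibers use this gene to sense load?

**Best answer:** Your inference rests on one marker staying exclusive in a remodeling tissue. Any other population sharing it gets caught too, and its properties are assigned to your target. Beads meant to isolate astrocytes from young mouse brain also collect myelin-lineage cells, probably through a shared antigen, so their transcripts pass as astrocytic.

Here the bystanders are differentiating satellite cell progeny, which switch on HSA. Impaired fusion could produce all three findings, so your conclusion wouldn't follow.

Once satellite cells leave quiescence, tamoxifen appears to delete in their progeny, probably before they fuse. Give five daily doses ending two weeks before surgery, then stop, and measure re-expression in fibers by in situ hybridization. Findings vary among labs, so also test sorted myogenic cells, including differentiating ones, for recombination on days 3–7.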